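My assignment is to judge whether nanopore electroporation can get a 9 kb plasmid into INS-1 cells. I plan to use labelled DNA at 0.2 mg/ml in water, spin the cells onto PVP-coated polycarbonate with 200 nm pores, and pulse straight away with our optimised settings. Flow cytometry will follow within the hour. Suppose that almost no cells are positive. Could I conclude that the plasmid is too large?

That conclusion takes for granted that cells which have only just landed are already joined to their support. When cargo has to cross from an opening into a cell, a loose junction can defeat delivery whatever the cargo is. Force brings the two together, but how well they close up in the first minutes probably depends on how readily the cell adheres to that material.

In my plan, freshly spun cells would meet a PVP surface, on which INS-1 cells tend to clump instead of spreading. I should expect a nearly blank result even with a plasmid of manageable size. Reading the label early would rule out slow expression, but it would not separate oversized DNA from poor contact. I could end up trimming a perfectly usable construct.

So I could conclude nothing about size. Spinning does not cancel the effect of the surface, and in these cells PVP-coated and bare polycarbonate both nearly fail. On limited evidence, fibronectin does too. A thin alumina layer improves delivery dramatically, probably by helping cells seal early. I will use membranes given about 12 nm of alumina by atomic layer deposition, and run a small labelled plasmid alongside at the same delay. Size becomes a credible explanation only if the small one enters and the large one does not.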